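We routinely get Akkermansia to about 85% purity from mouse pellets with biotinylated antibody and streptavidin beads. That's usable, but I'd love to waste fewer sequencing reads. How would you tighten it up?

I'd first add a second round of magnetic separation, because at 85% the remainder is most likely trapped or loosely stuck bystanders. Pass the eluate over a fresh column or, with larger beads on a rack, resuspend fully and recapture in a fresh tube. Expect to lose some yield.

If that isn't enough, work through these in order.

1. Disperse the sample better, since Akkermansia can sit in mucus fragments with other bacteria. Homogenise at about 1 mL per pellet, spin at 50 to 100 g for a few minutes and filter through a 30 to 40 µm strainer.
2. Wash three times in cold PBS with 0.5% biotin-free BSA and 2 mM EDTA. Adding 0.05% Tween 20 helps reduce sticking when you only need DNA.
3. Preclear with streptavidin beads alone for 15 minutes before adding antibody, which removes bead binders and magnetic debris.
4. Try half and a quarter of your usual antibody, then titrate the beads, since excess of either raises background. Wash out free antibody before adding beads.

Your existing reads are the quickest guide to which step matters. If the contaminants resemble the input community, it's carryover, so concentrate on dispersal and washing. If one or two taxa are enriched, run a control without antibody. Their appearance there points to bead binding, while their absence suggests cross-reactivity or attachment to Akkermansia. For cross-reactivity, preabsorb the antibody against the offending organism. For attachment, try 0.25% trypsin-EDTA for 15 minutes at 37°C between bead binding and separation, to cut proteins holding the cells together. Check recovery, as your antigen may be trypsin-sensitive. If the reads are mostly mouse, treat with DNase before lysis in an EDTA-free buffer containing magnesium and calcium. Check unassigned reads too, because a strain that differs from your reference can make purity look worse than it is.

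Compare conditions on one pooled, split sample, using Akkermansia and total 16S qPCR for recovery and shallow sequencing for purity. Going from 85% to 95% saves only about 11% of your sequencing, so if it takes more than one easy step, I'd just sequence slightly deeper.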